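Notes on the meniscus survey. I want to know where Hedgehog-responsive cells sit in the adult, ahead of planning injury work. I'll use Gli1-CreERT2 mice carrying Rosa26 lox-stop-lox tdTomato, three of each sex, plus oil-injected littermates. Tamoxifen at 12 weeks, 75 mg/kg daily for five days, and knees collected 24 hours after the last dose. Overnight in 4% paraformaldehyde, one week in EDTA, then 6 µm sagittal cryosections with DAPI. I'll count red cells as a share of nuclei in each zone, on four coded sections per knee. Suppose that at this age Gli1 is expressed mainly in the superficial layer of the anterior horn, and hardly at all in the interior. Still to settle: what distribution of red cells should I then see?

Let's follow the label. Cells expressing Gli1 make CreERT2, tamoxifen lets it remove the stop cassette, and those cells and their descendants stay red.

Could we be collecting too early? The last dose has only had a day, but the first has had five, and tdTomato is bright. We may miss some late recombiners, which lowers the count without moving the pattern. Adult meniscal cells also divide and migrate too slowly to redraw the map in that time.

Could the avascular interior simply miss the tamoxifen? A mouse meniscus is only a few hundred micrometres thick, so five days of diffusion should be ample. As for false red signal, the horn can contain an ossicle with autofluorescent marrow, but our oil controls will reveal that, along with any leaky recombination. Meanwhile, tdTomato generally survives this fixation and EDTA treatment well.

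So we should see red cells concentrated in a thin band along the surfaces of the anterior horn, with few or none in its interior and fewer in the other zones. The band will probably be patchy because recombination is incomplete, so our percentages will somewhat underestimate the Gli1-expressing population. Oil-injected knees should be nearly blank.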